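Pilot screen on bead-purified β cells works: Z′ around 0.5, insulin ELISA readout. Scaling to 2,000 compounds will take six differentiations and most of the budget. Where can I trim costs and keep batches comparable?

I'd save first on the insulin assay and on replication. Screen each compound once, at one concentration (usually 10 µM in 0.1% DMSO) and in the one glucose condition that matters most, then spend your replicates on hits. In 96-well format, 80 compounds per plate makes 25 plates.

Price HTRF or Lumit against your ELISA, since both can run in small volumes in 384-well plates without washes. If labor is easier to find than money, an in-house ELISA with a matched antibody pair may be cheaper still. Validate either on saved pilot supernatants, checking dilution linearity and Z′.

The larger potential saving is moving the cells to 384-well plates, which could halve the differentiations or better. A Z′ of 0.5 leaves little room, though, so try about a quarter of your current cell number on control plates from two batches, and switch only if performance holds. Without reliable automated washing, I'd stay in 96 wells. Keep the bead purification, because variable purity would add batch noise.

For comparability, reserve single lots of growth factors, matrix, beads and assay reagents, start from one cell bank, and fix the assay age and recovery time. If your progenitors freeze well, banking one large pool removes much of the early variation and repeated work. Qualify each batch before committing compounds, using limits based on the pilot, such as purity within ten percentage points, a similar stimulation index and Z′ of at least 0.4.

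Keep eight vehicle and eight positive-control wells per plate, randomize compounds across batches, and repeat the same ten or so reference compounds in every batch. Call hits by robust z-score within each plate, since absolute secretion will drift.

Hold back about a fifth of the budget for a failed batch and confirmation. Retest the top 40 to 60 in triplicate on an independent differentiation, at low and high glucose, with a viability readout because dying cells leak insulin. Freeze spare supernatant so that a failed assay plate costs you no cells.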